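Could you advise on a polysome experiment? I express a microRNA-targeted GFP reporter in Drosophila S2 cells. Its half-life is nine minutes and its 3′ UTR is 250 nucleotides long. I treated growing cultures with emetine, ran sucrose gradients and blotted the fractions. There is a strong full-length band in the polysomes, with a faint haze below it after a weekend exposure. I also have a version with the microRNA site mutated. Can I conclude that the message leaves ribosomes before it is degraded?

Not yet. Your cells keep making intact reporter, which swamps any fragments, so you could get this blot even if decay occurs on ribosomes. The most useful change is to stop transcription for about one half-life before freezing the ribosomes. Existing messages then move into decay without being replaced, and you can keep your reporter and normal nucleases.

1. Nineteen minutes before harvest, add actinomycin D to 5 µg/mL.
2. Wait nine minutes. The full-length fraction remaining is roughly 2^(−t/half-life), so this costs half the signal. Waiting 36 minutes would cost about 94%.
3. Ten minutes before harvest, add emetine to 100 µg/mL, leaving the actinomycin D in. This prevents ribosome runoff.
4. Lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract and fractionate it on a 15–40% sucrose gradient.
5. Blot the fractions and probe separately for the 5′ and 3′ parts of the coding region. Decay running 5′ to 3′ behind ribosomes gives shortened polysomal species that only the 3′ probe detects.

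Support for this enrichment is qualitative and rests chiefly on one reporter, so also try a four-minute interval and emetine alone. Keep whichever gives the best ratio of fragments to full-length mRNA with adequate signal.

Then run three controls. Check that actinomycin D leaves the polysome absorbance profile unchanged. Replace emetine with harringtonine at 2 µg/mL for five minutes, which should shift the RNA to lighter fractions if its position reflects active translation. Finally, put your site mutant through the same procedure, expecting far fewer fragments.

Use the result to judge whether decay occurs on ribosomes. Because you have deliberately enriched the fragments, their intensity gives neither their steady-state level nor a decay rate.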